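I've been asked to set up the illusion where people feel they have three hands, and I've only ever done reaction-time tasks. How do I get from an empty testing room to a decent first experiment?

Start by replicating the basic effect, comparing synchronous with asynchronous brushing in the same people. Follow Guterstam, Petkova and Ehrsson's 2011 PLoS ONE paper, "The Illusion of Owning a Third Arm", which gives the layout and questionnaire.

You'll need a lifelike right rubber hand with forearm, two identical soft brushes, a cloth, a table and earphones for a pacing track. Apply for ethics approval while you gather them.

- Seat the participant with their right hand palm down and visible, and the rubber hand parallel, about 12 cm to its left. Put their left hand out of sight, remove jewellery and tape the positions.
- Drape the cloth from the right shoulder over both forearms, so either hand could plausibly be theirs.
- Have them keep still and watch the rubber hand while you brush matching spots on the index and middle fingers, about once a second for two minutes.
- For the control, alternate between hands, with at least 500 ms between onsets and no overlap. Counterbalance order and allow a minute of movement between runs.
- After each run, collect ratings from -3 to +3 on owning the rubber hand, having two right hands and feeling touch on both, plus control statements.

Unlike in reaction-time work, you are the stimulus, so practise on colleagues and film your timing. Pilot on five or six people, then test 24 to 30 naive ones with a neutral script that never mentions a third hand. Compare mean illusion ratings with a paired Wilcoxon test. Expect mild agreement on average after synchronous brushing, disagreement after asynchronous, and some people who feel nothing.

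If the pilot is flat, check stroke matching first, then the drape and hand angle. You can also hide the real hand to try the classic rubber hand illusion, which tests your technique. Once it works, add a rubber hand rotated 180 degrees as an anatomical control, or skin conductance responses to a threat if you need evidence beyond ratings.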